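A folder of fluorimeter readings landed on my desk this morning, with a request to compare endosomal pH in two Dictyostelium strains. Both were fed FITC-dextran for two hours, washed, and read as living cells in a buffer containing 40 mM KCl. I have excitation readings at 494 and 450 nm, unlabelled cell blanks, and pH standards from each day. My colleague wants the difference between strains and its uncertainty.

These readings arise when cells drink the dextran and hold it in endosomes, where the surrounding pH sets the dye's excitation ratio.

The KCl would concern me if anyone had isolated those endosomes. Cold vesicles without ATP can aggregate and lose protons above roughly 25 mM monovalent ions, and adding ATP afterwards may not help. For that job I would use low-salt HEPES/Tris supported by 210 mM sucrose, and run a salt series myself, since laboratories disagree about the effect.

Here, though, the cells were alive and whole. Their endosomes remained in cytosol, with ATP feeding the pumps, and never went through an isolation. I have no reason to change the buffer or repeat the measurements.

I will subtract the matching cell blank at each wavelength, divide the 494 nm signal by the 450 nm signal, and convert to pH using that day's standards. After confirming that the ratios lie within the calibrated range, I will report the mean strain difference with a confidence interval, treating independent cultures as replicates.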